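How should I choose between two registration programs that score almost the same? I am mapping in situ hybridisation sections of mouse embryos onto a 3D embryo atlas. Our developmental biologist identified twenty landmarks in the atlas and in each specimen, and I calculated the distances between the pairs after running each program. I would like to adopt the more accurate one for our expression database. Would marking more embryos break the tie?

First have your biologist and both programs process a stack simulated from the atlas, so that you know the right answer. Both scores contain her marking error, which can be large enough to hide a real difference. More embryos or repeated marking won't reveal whether she consistently picks the wrong spot.

Cut the atlas digitally at your typical angle and spacing. Rotate, shift and warp each slice realistically, change the contrast, and keep the true section-to-atlas mapping G. Run each program as usual, including its search for cutting planes, to get its estimate T. She should mark the unregistered stack, picking sections herself without seeing transforms or results.

For landmark a, truly at s but marked at h, her error is |G(h) − a|, the program's is |T(s) − G(s)|, and your present score is |T(h) − a|. Report all three in micrometres next to the real scores, labelling those as combined error. If real scores match her error, your tie probably reflects her limit. If they are much larger, inspect the overlays. Compare the programs' simulated errors cautiously, because simulation flatters a program that can represent the warps you applied.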